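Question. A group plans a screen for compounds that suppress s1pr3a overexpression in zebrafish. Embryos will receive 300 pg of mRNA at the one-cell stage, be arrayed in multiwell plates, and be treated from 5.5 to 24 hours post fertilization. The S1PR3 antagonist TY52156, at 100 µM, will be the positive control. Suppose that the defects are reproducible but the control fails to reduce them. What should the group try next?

Model answer. The assay is being judged against a standard whose credentials come from other organisms. Proteins that share a name across species need not share their drug sensitivities, so a failed standard may say nothing about the assay.

TY52156 is an S1PR3 antagonist in mammals, while the injected receptor is a fish protein. Trusting the name, the group might blame nonspecific RNA toxicity and abandon a usable screen.

In zebrafish embryos, 100 µM TY52156 acts selectively on S1pr1. VPC23019 at 50 µM appears to inhibit S1pr3a, together with S1pr1, S1pr2 and S1pr5a. These profiles come from phenotypes without binding data, and receptor divergence is only a plausible explanation.

The group should choose its control by what it rescues. It should test both drugs and vehicle, over the same window, on embryos injected separately with s1pr3a (300 pg), s1pr1 (150–300 pg), s1pr2 (20 pg) or s1pr5a (300 pg). TY52156 should rescue only s1pr1, showing that the stock is active. VPC23019 should rescue s1pr3a, and could then serve as a nonselective positive control. Every screening hit should go through the same panel before being called selective.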